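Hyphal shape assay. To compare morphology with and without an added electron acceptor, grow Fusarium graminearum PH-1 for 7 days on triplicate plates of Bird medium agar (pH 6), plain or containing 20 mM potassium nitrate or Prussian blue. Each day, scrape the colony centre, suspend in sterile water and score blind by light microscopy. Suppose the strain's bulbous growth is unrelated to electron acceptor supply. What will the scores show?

The comparison is fair only if the additives do not change hyphal shape by some other route. Potassium nitrate supplies nitrogen and solute as well as a potential electron acceptor. Bird medium, however, already provides ammonium, which is used preferentially and suppresses nitrate assimilation, so this is not a comparison between starved and fed colonies. The medium is also buffered, limiting pH differences. The salt adds roughly 40 mOsm per litre, well below the several hundred usually needed to stress Fusarium appreciably. Nitrate might contribute late if ammonium runs out locally, but a large change in shape is unlikely.

Prussian blue adds iron and particles. It is very poorly soluble and reasonably stable at pH 6, so its nominal concentration represents little free iron or cyanide, and the medium already supplies trace iron. Blue grains carried into a scraping could reveal the treatment or obscure some hyphae. That calls for a fixed width criterion for scoring, but it is unlikely to create or hide a conspicuous bulbous form.

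Sampling is the other consideration. The centre holds the oldest mycelium, and daily scraping adds wounding and regrowth, so scores may drift with time. Those effects, and the brief exposure of walled cells to water, are shared by all groups. They would fail to cancel if an additive greatly changed the development of the centre, but all centres are the same age and begin with adequate nutrients.

The scores should therefore show about the same degree of bulbous growth on plain, nitrate and Prussian blue plates on any given day. Any change over the week should run roughly in parallel in all three, with neither additive consistently restoring slender hyphae.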